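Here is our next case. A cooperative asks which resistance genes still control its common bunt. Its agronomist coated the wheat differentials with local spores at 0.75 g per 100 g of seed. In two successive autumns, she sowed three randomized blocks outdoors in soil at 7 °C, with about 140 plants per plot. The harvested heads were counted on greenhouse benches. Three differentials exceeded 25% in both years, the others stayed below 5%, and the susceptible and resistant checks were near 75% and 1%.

Apply the usual 10% cutoff, and tell the cooperative that three genes are overcome and the rest remain effective.

When would we hesitate to say that? We would hesitate if the seedlings had spent many weeks in constant artificial cold and then grown indoors. That treatment can push some lines over the cutoff even though their resistance holds on farms. The evidence is limited, and the role of cold is not settled, but such a failure needs confirming outside. Now look at where her plants grew. They were sown outdoors in autumn and came inside only as harvested heads, when the disease had already run its course. These are field results, and the cutoff belongs to just these conditions.

So let us work through them in the ordinary way. First, check the design. She has the right spore dose, soil within 5–10 °C, at least two randomized blocks, enough plants and a second season.

Second, calculate incidence for each plot as one hundred times bunted heads divided by total heads. A head counts even if only one spikelet is bunted. Summarize each line separately for each year.

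Third, look at the checks. Had the susceptible one fallen below about half, we would worry that clean lines had simply escaped infection. Hers is around three quarters, and the resistant check is nearly clean, so we can trust the passes.

Fourth, make the calls. Three lines are well above 10% twice, so their genes are overcome. The others are comfortably below it twice, so we keep them. A borderline score or a disagreement between years would call for another field season, but she has neither.

Finally, state what the answer covers. It applies to the spores she tested, and a pooled sample can miss rare races. Dwarf bunt and other districts need their own tests. With that sentence included, she can send the report today.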